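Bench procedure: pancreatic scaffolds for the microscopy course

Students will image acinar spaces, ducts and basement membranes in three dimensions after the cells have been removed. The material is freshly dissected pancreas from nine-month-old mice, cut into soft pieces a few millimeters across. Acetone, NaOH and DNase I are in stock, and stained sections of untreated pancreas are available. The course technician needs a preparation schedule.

Embryonic and newborn pancreas can collapse when its cells are removed, so it is briefly crosslinked with the carbodiimide EDC beforehand. That need is already fading two weeks after birth. These donors are nine months old and have mature matrix, so use ordinary decellularization without crosslinking.

Keep the pieces agitated so that solutions exchange evenly, and rinse thoroughly in ultrapure water after steps 2, 3 and 4.

1. Trim away fat and match the pieces for size, so that they clear at similar rates. Run one piece ahead of the batch, because timing depends on thickness.
2. Extract with acetone to remove lipids and disrupt membranes. Start with 2 hours, replacing the solvent halfway because tissue water dilutes it.
3. Transfer to 10 mM NaOH to dissolve the cell contents. Stop as soon as the center is transparent, since alkali also attacks matrix. Record the time for the remaining pieces.
4. Digest with about 500 U of DNase I at 37°C, starting with 2 hours. Transparent tissue can still contain DNA.
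5. Wash for three days in PBS with penicillin and streptomycin. This lets debris diffuse out while limiting bacterial growth.
6. Stain a sample for nuclei, cytoplasm and E-cadherin to confirm that each part of the cell has gone. If the center still stains, cut smaller pieces or extend the relevant treatment.
7. Stain sections and whole mounts for laminin and collagen IV. Compare them with the untreated pancreas, looking for open acinar and ductal spaces with continuous outlines, since these are what the students will trace.
8. Keep the accepted batch submerged in cold PBS until class, because drying distorts it.

Tell the students that alkali removes most sulfated glycosaminoglycans, so weak staining for these is expected even in a well-shaped scaffold.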